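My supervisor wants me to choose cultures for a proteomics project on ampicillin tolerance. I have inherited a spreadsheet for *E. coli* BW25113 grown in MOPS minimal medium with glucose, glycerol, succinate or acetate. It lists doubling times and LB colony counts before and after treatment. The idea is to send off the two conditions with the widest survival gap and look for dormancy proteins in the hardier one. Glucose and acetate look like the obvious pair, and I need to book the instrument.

Each colony in that spreadsheet came from a cell that got through two events, the ampicillin and then the move onto rich agar. Cells with weakened walls can survive the first and die in the second. Fast cultures may lose all but a few percent of their survivors that way, while slow cultures lose almost none. A gap of hundreds of fold could really be a few fold, and I would spend the budget explaining recovery on LB.

So before choosing, I need most probable number (MPN) counts in liquid.

1. I'll sample independent cultures in all four media before and after treatment, wash the cells, and return them to their original volume in their own MOPS medium without drug.

2. I'll pass 50 µL into 450 µL of that same medium, continuing until the last wells should be sterile and discarding 50 µL from the final one. Three series are the minimum, but they leave roughly fivefold uncertainty each way. The log₁₀ standard error is about 0.58/√n, so I'll run eight.

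3. I'll incubate at the growth temperature in a humid box until no more wells turn. Lag plus 28 doublings means about six days for anything doubling every five hours.

4. I'll solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ for λ, the viable cells per mL. Here pᵢ of nᵢ wells grew at dilution i, each holding vᵢ mL of original sample. Survival is λ afterward divided by λ beforehand.

5. I'll plate those suspensions too and calculate MPN over colony count for every medium. Untreated samples should give about one. If the treated ratios differ, I'll choose the pair by MPN.

I can't simply rescale the old numbers, because the size of this loss is known from just one strain and drug. I also shouldn't promise dormancy proteins, since survivors may well have been growing when the drug arrived. Imaging cells before treatment and through regrowth would check that. The booking can wait.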